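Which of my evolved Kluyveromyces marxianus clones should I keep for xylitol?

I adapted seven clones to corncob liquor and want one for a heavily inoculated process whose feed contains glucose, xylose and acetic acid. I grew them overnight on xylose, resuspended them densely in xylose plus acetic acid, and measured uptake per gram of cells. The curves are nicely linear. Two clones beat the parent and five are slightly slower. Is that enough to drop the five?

Straight curves like those arise when a large inoculum arrives with its xylose machinery already made. In your feed, glucose will repress that machinery, and cells must induce it while coping with acid. Your five slower clones might excel at that step, so keep them for now.

Repeat the assay with every clone and the parent grown separately on 50 g/L glucose and 50 g/L xylose. Collect cells at the same stage with sugar left, because glucose depletion can start lifting repression. Wash without sugar and pitch equally densely into xylose, with and without acid, keeping pH and aeration alike.

Compute uptake as xylose consumed / (time × mean biomass), from pitching to a shared point before any flask is depleted. Don't trim the lag. Rank the two sets separately, and divide each glucose-grown rate by its xylose-grown counterpart to see who switches well.

Reversals have little evidence behind them, and that is from a different yeast, but this will test yours directly. Where rankings conflict, prefer the glucose-grown winners, then verify xylitol yield and volumetric rate in your feed.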